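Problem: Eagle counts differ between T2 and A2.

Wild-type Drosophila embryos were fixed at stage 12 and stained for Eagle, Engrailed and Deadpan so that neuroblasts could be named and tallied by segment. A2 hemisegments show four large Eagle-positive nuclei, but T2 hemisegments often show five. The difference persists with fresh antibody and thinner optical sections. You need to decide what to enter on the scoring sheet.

Keep the fifth cell and check its markers. At this stage, expect five in the thorax and four in the abdomen, counting the NB6-4 glioblast. The classical list omits a thoracic neuroblast, tentatively named NB3-4, which sits exactly where you would look for NB3-3.

Your present stains cannot distinguish them, so repeat with Msh. Of the two Engrailed-negative neighbours in row three, enter the medial, Msh-positive one as NB3-4 and the lateral, Msh-negative one as NB3-3. How often all five are detectable is unestablished, so measure that in your own embryos.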